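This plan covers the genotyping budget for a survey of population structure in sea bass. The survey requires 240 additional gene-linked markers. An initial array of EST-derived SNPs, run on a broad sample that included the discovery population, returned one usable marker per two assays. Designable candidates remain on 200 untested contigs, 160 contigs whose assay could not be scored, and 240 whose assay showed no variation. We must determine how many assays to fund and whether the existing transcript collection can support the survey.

Yield will be forecast separately for each contig history. Applying the initial yield throughout would suggest 480 assays and probably leave the survey short. An invariant site casts doubt on reads that may also support neighbouring predictions, whereas an unscorable assay usually reflects a local oligo problem.

We will assume a yield of one-half for untested and failed contigs, and two-thirds of that, or one-third, for monomorphic contigs.

All 360 untested and failed contigs will be allocated first, with one assay each and previous oligo sites avoided. They should supply about 180 markers. The remaining 60 will require about 180 assays on monomorphic contigs, bringing the central estimate to 540 assays. Using all 600 contigs would give only about 260 markers, so the collection appears sufficient but has little margin.

Because these planning rates have limited support, a pilot will sample all three categories. We will estimate assay success and polymorphism among successful assays, with binomial confidence intervals, and multiply them to revise each yield. If the revised total falls below 240, we will budget for further discovery sequencing.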